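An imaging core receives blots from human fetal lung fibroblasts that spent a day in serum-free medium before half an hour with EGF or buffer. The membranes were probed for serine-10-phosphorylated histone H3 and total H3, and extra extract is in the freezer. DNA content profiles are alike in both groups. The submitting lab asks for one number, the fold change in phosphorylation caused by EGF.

A quick ratio could report no response when phosphorylation actually rose. To see why, assign one unit to resting S10ph alone. Phosphorylated tails that also bear lysine-9 dimethylation then contribute roughly three units. EGF detectably raises only this second pool in starved fibroblasts, say by a factor f. Across the two pools:

Fold change ≈ (1 + 3f) / 4.

An antibody blocked by K9me2, as many are, instead returns 1/1, whatever f may be.

Recovering f therefore requires an H3K9me2S10ph antibody. Prove it selective using 0.5 and 1 µg spots of the dual-mark peptide against unmodified, K9me2 and S10ph counterparts. Then blot the frozen extract with it, alongside conventional S10ph and total H3, using BSA and each antibody's linear range. Compute:

f = (dual mark / H3) / mean vehicle (dual mark / H3).

Treat conventional S10ph likewise and return two numbers, since different antibodies' intensities cannot be added. Not every laboratory finds this pattern, so use those numbers to test whether it holds here.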